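Glowing gut vessels in an Ai65F reporter mouse seem to announce that the gene being mapped is active there. Yet those vessels glow even without the enzyme that supposedly unlocks fluorescence. Nobody knows why, and it takes mice lacking the enzyme to reveal it. Whenever an "off" state goes untested, its output can be assigned to the wrong source.

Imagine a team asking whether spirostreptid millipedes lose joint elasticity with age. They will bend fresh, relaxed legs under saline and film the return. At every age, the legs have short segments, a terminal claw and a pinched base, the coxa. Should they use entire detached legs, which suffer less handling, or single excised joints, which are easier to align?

The first option takes for granted that leaving the body turns fluid pressure off. As with the mouse, any surviving output would be misattributed, although the resemblance is only one of logic. The pinched coxa seems to retain blood, which bending probably pressurizes. Elasticity would read high, and leakier legs might be described as having worn springs.

Since detachment need not end hydraulics, the team should choose single joints, cutting across both adjoining segments at mid-length and leaving the ends open. Limited evidence suggests that these won't extend, even where whole legs rebound in a fraction of a second. In that event, they should compare ages by measuring joint torque across angles at controlled pressures.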